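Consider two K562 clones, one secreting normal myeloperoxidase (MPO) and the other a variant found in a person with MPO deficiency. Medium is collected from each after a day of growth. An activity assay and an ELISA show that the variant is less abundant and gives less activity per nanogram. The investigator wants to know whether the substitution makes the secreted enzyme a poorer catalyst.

Let T be total MPO, s its intrinsic specific activity, and f the fraction escaping irreversible inactivation by hydrogen peroxide in the medium. Activity equals s × f × T, while ELISA reports T. Their quotient is therefore s × f. Since f varies between clones, comparing s requires driving f toward one.

To do so, include catalase throughout conditioning and collection, titrating the culture dose from about 0.5 µM until both quotients plateau. Immunocapture MPO and wash before assaying, because catalase consumes the substrate peroxide. Only a remaining difference implicates s.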